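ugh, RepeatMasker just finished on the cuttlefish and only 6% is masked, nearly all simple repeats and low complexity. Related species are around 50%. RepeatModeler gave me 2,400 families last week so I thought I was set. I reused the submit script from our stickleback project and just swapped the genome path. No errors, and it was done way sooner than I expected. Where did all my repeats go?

Almost certainly RepeatMasker never saw your cuttlefish library. The script probably still has a fish -species setting or the stickleback -lib path. Simple repeats are found regardless of library, which explains both your result and the quick finish.

Check the command in the script or job log:

- If it points to fish, remove -species and set -lib to your RepeatModeler families file.
- If it already points to cuttlefish, run grep -c ">" on that exact file. You should get about 2,400; otherwise it's truncated or the wrong file.

Then rerun into a fresh directory, substituting your filenames:

`RepeatMasker -lib /full/path/cuttlefish-families.fa -pa 8 -xsmall -gff -a -dir rm_cuttlefish genome.fa`

With RMBlast, each -pa job uses four cores, so that suits 32. The -xsmall flag gives soft masking for gene prediction, and -a saves alignments for repeat landscapes. Use the original unmasked assembly as input.

Try 10 to 20 Mb from a large scaffold first. Masking should jump to somewhere near your relatives' 50%, and the timing will help you reset the stickleback walltime, which is probably far too short. Lots of "Unknown" repeats are normal for a cephalopod, and there's no reason to redo RepeatModeler.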